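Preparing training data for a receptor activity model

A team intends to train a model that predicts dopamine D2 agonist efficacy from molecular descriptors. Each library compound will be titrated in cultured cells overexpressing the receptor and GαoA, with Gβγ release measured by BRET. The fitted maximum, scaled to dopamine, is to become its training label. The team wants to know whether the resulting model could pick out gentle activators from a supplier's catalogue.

A model cannot learn differences that its labels erase. With overexpressed D2, even very weak agonists can reach dopamine's GαoA maximum, probably because efficient coupling saturates the readout. Gentle and strong activators would then receive the same label.

Experience varies among laboratories, so pilot dopamine and the weak agonist aripiprazole up to about 10 µM in GαoA and arrestin assays, with matched read times. A clearly partial GαoA plateau for aripiprazole would overturn the expectation and make submaximal labels usable. Failing that, train on maxima from arrestin recruitment with added GRK2.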